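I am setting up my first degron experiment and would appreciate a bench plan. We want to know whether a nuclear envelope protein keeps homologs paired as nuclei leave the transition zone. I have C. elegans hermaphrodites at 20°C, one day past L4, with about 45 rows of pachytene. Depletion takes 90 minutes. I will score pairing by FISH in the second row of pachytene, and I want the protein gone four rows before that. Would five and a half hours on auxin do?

Yes, that exposure fits. You have allowed an hour for each row, which would need correcting if the nuclei passed through the last 20 rows of pachytene. Movement slows there, and transit takes roughly 1.5 times the usual estimate. Your nuclei only reach the second row of about 45, more than 20 rows short of the slow stretch, so you can use the ordinary conversion.

1. Pick L4 hermaphrodites the day before and keep them at 20°C. Set aside enough for auxin plates, solvent-only plates and a depletion check. Include animals that carry TIR1 but lack the degron tag, to control for auxin itself.
2. Decide how you will mark the boundary. Use the change from crescent-shaped chromatin to dispersed pachytene threads, and record its distance from the distal tip in controls, in case depletion alters nuclear shape.
3. Set the exposure as travel time plus depletion time. Four rows at one row per hour take four hours, and adding 1.5 hours gives your 5.5 hours.
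4. Start the plates at staggered times so that dissection does not lengthen any group's treatment.
5. Examine a few worms at 90 minutes to confirm that the protein has gone from transition zone nuclei.
6. Dissect the rest at 5.5 hours, and use identical fixation and hybridization conditions for every group.
7. Score the fraction of nuclei with paired signals in the second pachytene row, blind to treatment. Use several gonads per group and repeat on separate days.

In your methods, say that the scored nuclei were approximately four rows more distal, within the transition zone, when depletion was complete. Nuclei in this region move slightly faster than a row per hour, but over four hours the difference amounts to less than one row and does not affect your interpretation.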